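It seems safe to assume that a mouse cortical neuron unlabelled by tracer from lower brain regions doesn't project there. Yet small injections miss the earliest-born group, and classifying by exclusion can reverse the apparent birth order. A negative means little until the method is known to reach the cell.

Exercise

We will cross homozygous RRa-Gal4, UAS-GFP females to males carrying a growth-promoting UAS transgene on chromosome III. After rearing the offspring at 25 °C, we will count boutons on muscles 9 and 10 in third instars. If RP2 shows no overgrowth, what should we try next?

Solution

This plan also reads a negative without establishing reach, and untouched cells look just like unresponsive ones. The driver is our injection, and RP2 our overlooked cohort, so we might wrongly declare it insensitive.

The particular fact to know is that one driver-GFP copy can label only aCC (muscle 1) in third instars, whereas two add RP2 (muscles 2, 9 and 10). Consider this outcross aCC-only. Findings differ among labs, so look for terminals on muscles 9 and 10 that stain for HRP but lack GFP.

Next, recombine the transgene onto the driver chromosome in females, confirm all the transgenes, and cross to the homozygous driver stock. Select two-copy larvae using a larval marker such as Tubby on the balancer, match dosage in controls, and verify overexpression in RP2 before recounting.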